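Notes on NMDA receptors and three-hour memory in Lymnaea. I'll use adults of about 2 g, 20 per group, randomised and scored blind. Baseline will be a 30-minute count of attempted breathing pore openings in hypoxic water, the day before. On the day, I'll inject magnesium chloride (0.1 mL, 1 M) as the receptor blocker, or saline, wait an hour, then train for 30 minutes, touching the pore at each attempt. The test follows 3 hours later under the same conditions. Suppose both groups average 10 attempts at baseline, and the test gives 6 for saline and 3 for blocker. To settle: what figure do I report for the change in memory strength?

Your counts fall by 40% with saline and 70% with magnesium, but that measures memory only if both groups remain equally able to breathe and learn.

You are injecting 100 µmol of magnesium into a 2 g snail. With roughly 1 to 1.5 mL of body water, that gives around 70 to 100 mM, against a normal level of a few millimolar. Although magnesium blocks NMDA channels, at this concentration it suppresses chemical transmission generally and relaxes muscle, which is why it serves as a molluscan anaesthetic. The salt load is also severe for a freshwater animal. Recovery by the test, four and a half hours later, cannot be assumed, and lingering impairment could easily account for three fewer attempts.

Training would be compromised too. Sedated snails attempt fewer openings, receive fewer touches and may sense them poorly, so even full recovery by the test would not rescue the comparison.

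You should report no figure for memory strength. The extra 30 percentage point fall most likely reflects depressed breathing. Repeat with MK-801 or AP5 in isotonic saline, at a dose that leaves breathing unchanged in untrained snails at both times, and check that training counts match. A real memory block should leave test counts near 10.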